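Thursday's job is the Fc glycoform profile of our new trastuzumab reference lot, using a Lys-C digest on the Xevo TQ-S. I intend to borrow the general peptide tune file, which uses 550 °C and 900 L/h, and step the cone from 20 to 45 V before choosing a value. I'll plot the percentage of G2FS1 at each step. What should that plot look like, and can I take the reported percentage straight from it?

I should expect a nearly level plot, whether or not the percentage is right. In-source fragmentation of this glycopeptide on the TQ-S barely responds to cone voltage or offset over a sensitivity tune. It falls with cooler desolvation, less gas and, more weakly, lower capillary voltage. Every point could therefore understate G2FS1 equally.

I need to see the fragments themselves. With native G2F chromatographically resolved, I'll take the G2F area directly under the G2FS1 peak as D and the G2FS1 area as P, giving F = D/(D + P). That covers only sialic acid loss, so I'll inspect the other smaller glycoform traces there too.

Then I'll bring heat, gas and capillary voltage down together while watching F and parent signal. At 0.15 mL/min in 0.02% TFA, the 4+ ion fragments negligibly at 350–450 °C, 400 L/h and 3 kV, and keeps its sensitivity on m/z 138. If my LC conditions differ, I'll first lower those three settings and the cone/offset pair separately to see which group helps. I'll report the percentage once the losses are negligible.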